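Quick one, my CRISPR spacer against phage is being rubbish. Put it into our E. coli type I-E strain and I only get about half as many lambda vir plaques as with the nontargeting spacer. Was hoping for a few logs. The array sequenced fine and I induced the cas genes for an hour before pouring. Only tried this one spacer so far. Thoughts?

My first bet is the PAM or spacer orientation, since sequencing the array only confirms that you built what you designed. Find the protospacer in lambda and look at the strand that reads the same as your spacer. You want the consensus type I-E PAM immediately 5' of it, with the PAM itself left out of the array. Cas9 design habits put it at the wrong end. Check for a perfect match across the first eight bases too, ideally by sequencing that region from your own stock.

Next is expression. Plaques develop over many hours, so an hour's induction fades unless the inducers are also in the plates and top agar. Add them to both, leave out glucose, and confirm that cas3 and the array are expressed along with Cascade, since the native K-12 system is largely silent.

Otherwise, you may just have a weak spacer, which is common. Order two or three more against essential early genes, such as O or P. Escape mutants are unlikely to make up half your stock.

The quickest discriminator is to transform induced cells with a compatible plasmid carrying the protospacer and its lambda flanks, alongside a consensus PAM version and empty vector. If only the consensus version is rejected, blame the PAM. If neither is, suspect expression. If both are, sustain induction and change target.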